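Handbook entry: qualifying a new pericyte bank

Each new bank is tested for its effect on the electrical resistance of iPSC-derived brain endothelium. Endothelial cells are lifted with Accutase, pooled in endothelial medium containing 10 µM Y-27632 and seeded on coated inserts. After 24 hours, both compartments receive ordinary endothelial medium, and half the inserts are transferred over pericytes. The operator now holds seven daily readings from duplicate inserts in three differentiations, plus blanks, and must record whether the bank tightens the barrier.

Every insert spent its first day in the ROCK inhibitor Y-27632. When these cells are replated without it, even fresh, monocultures can lose about half their resistance, and pericytes appear to induce a barrier simply by restoring the loss. That cause is absent here, so make the ordinary comparison.

1. Subtract the blank and multiply by membrane area. This gives transendothelial electrical resistance (TEER) in Ω·cm², free of the contribution from filter and medium.
2. Average the duplicates for each day, because the differentiation is the independent unit.
3. Record each group's absolute peak, since a ratio alone hides how tight the control was.
4. Divide each time course by the monoculture peak from the same differentiation, so that batch differences do not obscure the effect.
5. Compare coculture with monoculture within each differentiation. Record a consistent gain over a high, steady control as barrier enhancement. No extra plating controls are needed.
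6. If the curves overlap, record that no gain was detected, because three differentiations can miss a small one.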